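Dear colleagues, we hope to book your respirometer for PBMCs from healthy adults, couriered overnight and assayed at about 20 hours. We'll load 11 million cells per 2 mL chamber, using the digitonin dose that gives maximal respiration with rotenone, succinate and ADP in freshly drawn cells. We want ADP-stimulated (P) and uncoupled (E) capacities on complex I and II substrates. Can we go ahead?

Your pilot differs from your study in both what it measures and what it is measured on. An optimum belongs to the conditions in which it was found, and may be excessive elsewhere.

In PBMCs, both differences point towards overdose. The succinate and ADP titration is biphasic, and its maximum calls for enough digitonin to put E below P, through a mechanism not yet identified. Longer storage makes the cells more sensitive still, and an overnight delay may do so too. Your healthy donors could appear to have poor electron transfer capacity.

Please book a calibration session first, with blood that has also waited 20 hours. We will try 2, 3, 4, 5 and 6 µg/million cells in separate chambers, allowing 15 minutes with pyruvate and malate. ADP, glutamate and succinate will give P, and careful FCCP steps will give E, each corrected for residual respiration. A shortage of digitonin understates P, while a surplus lowers E and then both. Your working dose will be the one that brings E/P nearest 1 with both rates still high.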